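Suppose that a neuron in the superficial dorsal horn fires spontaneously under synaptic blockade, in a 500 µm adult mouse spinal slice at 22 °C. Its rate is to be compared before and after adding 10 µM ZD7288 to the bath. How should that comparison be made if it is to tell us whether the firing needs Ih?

Apply the drug for 90 minutes and count spikes in the last five. The reasoning starts from the Ih available at time t, which is the original amount multiplied by 1 − b(t), where b is the fraction blocked. Continued firing shows independence only when b approaches one. In these slices that can take well over an hour, so at 20 minutes both dependent and independent neurons may fire. Silence supports dependence, though rundown or off-target action could contribute. Therefore run matched vehicle recordings, divide the final rate by control, and call ratios of 0.2 or less inhibited.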